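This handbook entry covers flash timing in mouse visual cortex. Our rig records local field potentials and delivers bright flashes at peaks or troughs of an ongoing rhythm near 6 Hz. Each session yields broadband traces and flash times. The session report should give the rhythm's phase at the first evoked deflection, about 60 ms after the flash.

The customary forward-backward filter can make opposite conditions look nearly aligned at this deflection, probably by spreading later evoked activity backward.

1. End raw windows at the deflection, to exclude later activity.
2. Fourier transform, zero negative frequencies, double positive ones, and multiply by a causal 4.5–7.5 Hz filter's complex response, which limits edge distortion. Invert. The last angle mainly reflects the preflash rhythm.
3. Assess targeting at onset, because accurately triggered conditions can still converge afterward.
4. Compare both estimates over time, because this advice is extrapolated from human EEG.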